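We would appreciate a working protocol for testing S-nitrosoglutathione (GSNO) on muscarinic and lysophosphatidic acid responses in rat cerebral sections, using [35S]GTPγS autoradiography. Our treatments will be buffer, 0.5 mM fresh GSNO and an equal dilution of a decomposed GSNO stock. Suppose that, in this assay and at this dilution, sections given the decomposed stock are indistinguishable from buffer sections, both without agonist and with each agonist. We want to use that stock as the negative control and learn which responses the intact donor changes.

Your design is sound. Decomposed donor causes trouble when it has an activity of its own, as with S-nitrosocysteine left for two days in light and air, which shuts down almost all receptor-stimulated binding in rat brain sections. Disappearance of the S-NO absorbance cannot exclude such activity. Agreement with buffer in the assay itself can, and your stock has that agreement for basal binding and both agonists. You can run the experiment as follows.

1. Assign adjacent sections from each animal to your three treatments. Within each treatment, provide sections for basal binding and for each agonist.

2. Prepare fresh GSNO. One way is to combine 100 μl each of 100 mM sodium nitrite, 150 mM HCl and 100 mM reduced glutathione. Keep the mixture dark for 10 minutes at room temperature, then neutralize it with 150 μl of 100 mM NaOH. Check the concentration by UV absorbance and use it immediately.

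3. Apply 0.5 mM fresh GSNO, the matching dilution of decomposed stock, or buffer for 60 minutes during GDP loading. Exclude light and dithiothreitol at this stage.

4. Label for 90 minutes at 20°C, then wash, dry and expose the sections together.

5. Subtract each treatment's basal binding from its stimulated binding, and compare fresh with decomposed GSNO within each animal. Fresh GSNO raises muscarinic responses and lowers lysophosphatidic acid responses.

6. For the usual evidence of specificity, label parallel sections with 1 mM dithiothreitol, which reverses these effects, and repeat with another fresh donor such as S-nitroso-N-acetylpenicillamine. Nitroprusside at 0.5 mM and 8-bromo-cGMP at 0.25 mM do not mimic the pattern.

Keep the decomposed stock as your negative control, and attribute the differences from it to the fresh GSNO treatment.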